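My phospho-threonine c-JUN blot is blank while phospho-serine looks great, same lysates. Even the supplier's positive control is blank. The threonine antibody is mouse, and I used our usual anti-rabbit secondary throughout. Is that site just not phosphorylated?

The blank is almost certainly down to the secondary. Anti-rabbit won't detect a mouse primary, which also explains why the positive control failed. This blot tells you nothing yet about whether the threonine is phosphorylated.

You can probably rescue the same membrane if it has been kept in good condition. Wash it in TBST, incubate with anti-mouse secondary for an hour at room temperature, typically at 1:5,000 to 1:10,000 for HRP, then wash three times for 5 to 10 minutes and develop. There's no need to strip it. If it has been stored for more than a few days or already stripped, reblock and repeat the primary overnight at 4 °C first, using the datasheet dilution in 5% BSA in TBST. Keep azide out of the HRP secondary, and use a fresh blot if this membrane has also seen the rabbit phospho-serine antibody, since leftover signal would sit at the same size.

If the positive control is still blank, spot a little primary on a scrap of nitrocellulose, let it dry, block it and probe with the anti-mouse. No spot points to the secondary or detection reagent, and it's worth checking that the primary isn't an IgM or a subclass your secondary misses. A good spot points to transfer, the primary's dilution or activity, or the control itself.

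If the control appears but your samples stay blank, low phosphorylation becomes a real possibility. JNK modifies Thr91 and Thr93 more slowly than Ser63 and Ser73, so if yours is one of those, it can be weak despite a strong serine signal. Before calling it absent, run a strongly stimulated sample, such as cells treated with anisomycin for 30 minutes and lysed with fresh phosphatase inhibitors, and probe for total c-JUN alongside.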